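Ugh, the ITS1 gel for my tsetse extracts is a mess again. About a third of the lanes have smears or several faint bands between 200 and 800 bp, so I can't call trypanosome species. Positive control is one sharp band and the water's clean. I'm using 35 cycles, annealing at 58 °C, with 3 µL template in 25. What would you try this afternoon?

My bet is mispriming on excess fly DNA, given your clean controls. Take six messy extracts plus both controls and compare:

1. Template diluted 1:10 under your current conditions, which is the likeliest fix.
2. Diluted template annealed at 60 and 62 °C, with hot-start polymerase if you have it.

Include a weak field positive to check that you aren't losing light infections, and run everything slowly on 2% agarose. Adopt the mildest change that clears the background.

Sharp bands that persist at expected sizes may be mixed infections, which are common in tsetse, so cut out and sequence a few or confirm with species-specific primers. If smears remain, run the extract alone to check for degraded DNA, then try nested ITS PCR.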